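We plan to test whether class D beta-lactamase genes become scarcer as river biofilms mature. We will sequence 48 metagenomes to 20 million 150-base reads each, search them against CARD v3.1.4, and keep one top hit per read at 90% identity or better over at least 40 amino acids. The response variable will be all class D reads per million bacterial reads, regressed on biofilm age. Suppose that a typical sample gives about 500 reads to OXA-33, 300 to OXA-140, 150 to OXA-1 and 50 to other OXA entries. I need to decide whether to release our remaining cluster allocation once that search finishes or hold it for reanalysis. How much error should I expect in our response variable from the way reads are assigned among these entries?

Short reads often cannot distinguish closely related OXA proteins. A 150-base read covers at most 150 ÷ 3 = 50 amino acids, which may be identical across several entries, so the top hit can be an arbitrary choice among ties. The individual allele counts could therefore be badly wrong.

The response variable, however, uses their sum: 500 + 300 + 150 + 50 = 1,000 reads. If every OXA-33 read actually came from OXA-1, the sum would be 0 + 300 + 650 + 50 = 1,000. All these entries are class D, and exchanging labels does not touch the bacterial-read denominator.

Assignment could matter if a read matching several entries were counted repeatedly, but keeping one top hit prevents that. It could also matter if reads crossed between classes, but class A, B and C enzymes are far too different from class D to compete plausibly at 90% identity over at least 40 amino acids. Uneven representation in CARD does not multiply counts either, since a read that passes the threshold counts once whether it matches one OXA entry or fifty.

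A shift in the dominant variant as biofilms mature would likewise leave the total valid, provided the variants are detected. Divergent environmental genes may fall below the identity threshold, but that limits which genes the search measures, and reallocating accepted reads would not recover them. Counting noise, roughly √1,000 ≈ 32 reads in a typical sample, is also independent of the labels.

The expected error from assignment among these entries is effectively zero, with high confidence because it follows from how the total is defined. Release the remaining allocation when the search finishes.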